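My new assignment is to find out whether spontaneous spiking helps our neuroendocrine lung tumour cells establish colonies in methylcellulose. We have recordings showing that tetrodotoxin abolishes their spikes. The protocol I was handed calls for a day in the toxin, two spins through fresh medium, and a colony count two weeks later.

Pretreating and rinsing is customary, but it leaves these cells unblocked for the whole fortnight. Worse, silenced cells can compensate and turn hyperactive when freed, so I might gain colonies and mistake spiking for a brake on growth.

I will keep 1 µM tetrodotoxin present from plating to counting and compare that with vehicle. Fewer colonies there, with non-excitable cells unaffected, would show that spiking supports growth. The rinsed cells become a third arm, read as possible stimulation. Rebound firing is still an inference, so I will follow phospho-CREB and calcium activity after rinsing.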